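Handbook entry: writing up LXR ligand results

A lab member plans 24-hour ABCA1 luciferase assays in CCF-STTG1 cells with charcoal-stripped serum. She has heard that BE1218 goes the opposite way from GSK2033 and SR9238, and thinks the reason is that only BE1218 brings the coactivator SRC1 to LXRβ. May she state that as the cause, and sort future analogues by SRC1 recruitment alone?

She may offer it as a possible explanation, but she should neither state it as the cause nor sort by it alone. In this assay BE1218 is a partial activator, and GSK2033 and SR9238 drive the signal below vehicle, although all three share a scaffold and an inverse agonist label. On purified receptor, BE1218 recruits SRC1 fully and strongly prefers LXRβ, while the other two do not recruit it. That this difference sets the cellular direction remains unproven, and basal LXR activity could also matter.

1. Run concentration-response curves for every analogue in the cells and medium to be used, alongside vehicle and T0901317. This step carries the most weight because it measures direction directly.
2. Convert readings to 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Vehicle then sits at zero, partial agonists level off between zero and 100, and suppressors are negative.
3. Measure SRC1 recruitment to LXRα and LXRβ by TR-FRET as supporting evidence. Agonist potency at LXRβ tracks reporter potency well, but efficacy must come from cells, because full recruitment can accompany partial induction.
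4. Retest non-recruiters at LXRβ against 3 µM 24-hydroxycholesterol, since an antagonist can look inactive alone. GSK2033 and SR9238 block this sterol-driven recruitment. Describe them as reporter suppressors, because a fall in signal does not demonstrate inverse agonism.
5. Treat triplicate wells for 24 hours with vehicle, T0901317 and each ligand at its working concentration, then measure endogenous ABCA1 mRNA and viability. The native gene need not follow the reporter, and dying cells can mimic suppression.
6. If T0901317 induces ABCA1 and viability holds, assign each ligand by the direction of its mRNA response.

She should report the cellular and recruitment results as separate observations, say that one may explain the other, and classify every new analogue in cells.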